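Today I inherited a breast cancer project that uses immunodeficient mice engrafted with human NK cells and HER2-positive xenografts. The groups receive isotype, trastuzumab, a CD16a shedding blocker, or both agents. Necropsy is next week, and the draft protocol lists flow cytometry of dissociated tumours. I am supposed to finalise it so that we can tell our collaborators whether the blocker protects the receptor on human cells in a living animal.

I need to add a bleed and make blood NK cells the primary readout. Inside a tumour, NK cells can carry less CD16a even under a combination that works. Receptor engagement and TGF-β may reduce it by routes other than cleavage, although that explanation is unproven. The draft protocol could therefore make a good blocker look useless.

I will collect anticoagulated blood, lyse the red cells and stain promptly in the cold with a CD16 clone that does not compete with the blocker. These NK cells are human, so I will gate live human CD45⁺CD3⁻CD56⁺ singlets, excluding myeloid cells and leaving CD16 out of the definition. A fluorescence-minus-one control sets the threshold for 100 × CD16a⁺ NK cells / all NK cells.

The evidence for this approach is narrow and comes from cetuximab, so I must first see whether trastuzumab alone lowers the percentage. Only then can a higher value with both agents count as rescue. If there is no loss, I will stimulate NK cells with PMA and look for preserved surface CD16a and reduced soluble CD16a.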